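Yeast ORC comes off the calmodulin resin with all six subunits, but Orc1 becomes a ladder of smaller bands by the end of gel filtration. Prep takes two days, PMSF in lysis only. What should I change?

This is most likely a yeast protease carried over from the lysate, clipping the long, disordered linker after Orc1's N-terminal BAH domain. PMSF decays within hours in water and misses several protease classes, so most of your prep is unprotected. I would make these changes together:

1. Broaden the inhibitors. Use an EDTA-free cocktail plus 1 µM pepstatin A, 10 µM leupeptin and fresh 1 mM PMSF through lysis, washes and elution. Pepstatin matters because it blocks vacuolar proteinase A.

2. Wash harder. Use 30 to 50 column volumes with about 300 mM KCl and 2 mM calcium chloride, and limit binding to 60 to 90 minutes at 4 °C.

3. Add 1 mM each of EDTA and EGTA to buffers after elution to suppress metalloproteases. Keep chelators out of binding and washes, since the tag needs calcium.

4. Finish in one day. Grind and freeze the cells beforehand, then run gel filtration straight after elution. If you must pause, snap-freeze the eluate in 10% glycerol.

To find where the damage happens, run fresh eluate, eluate held overnight at 4 °C with and without inhibitors, and the column load and peak on one gel. Boil each sample in SDS buffer as you take it. A ladder that the inhibitors prevent confirms carryover. If it appears only after gel filtration, clean the column with sodium hydroxide as the manufacturer directs, especially if others use it for protease-treated samples. Blot the fresh eluate for Orc1 too, because early fragments can hide among the other subunits.

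If clipping persists, add a heparin or Mono Q step with a salt gradient directly after the calmodulin resin to separate ORC from the protease. If Orc1 is already nicked at elution, use a pep4 prb1 deletion strain and harvest before stationary phase.

Pool fractions by the gel, since clipped ORC can stay assembled and elute almost exactly where the intact complex does.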